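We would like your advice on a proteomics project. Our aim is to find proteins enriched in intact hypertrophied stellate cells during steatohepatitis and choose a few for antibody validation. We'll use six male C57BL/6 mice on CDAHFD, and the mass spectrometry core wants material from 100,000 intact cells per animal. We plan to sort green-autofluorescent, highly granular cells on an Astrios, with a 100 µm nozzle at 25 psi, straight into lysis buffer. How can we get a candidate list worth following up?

The usual routine is to take the most granular events, verify fluorescence purity and lyse, but here that would give you a proteome mainly of opaque cells. The highest side-scatter band is only about a quarter intact, while the medium band is about half intact. The opaque cells lack discrete droplets but are bright green, so they pass the purity check. They are most likely dead or damaged, although living cells haven't been ruled out. Lysis would erase your chance to see the difference.

1. Finish dissociation, gradient and sorting in a single day, since spreading them over two increases death.

2. Display singlets as green signal (488 nm excitation, 513/26 filter) against side scatter. Try 561 nm scatter first, which is meant to avoid droplet fluorescence but has no demonstrated edge over 488 nm. Choose a linear scale, which appears, on visual impression alone, to reveal bright cells of low scatter.

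3. Before lysing anything, sort a little of the medium and high bands into culture medium. Score intact and opaque cells in each, and in a pre-sort aliquot, with phase contrast and trypan blue. This is the step your candidate list most depends on.

4. Act on what you see. Opacity arising only after the sort calls for trying gentler sorting, and dead opaque cells in the input call for trying gentler isolation. Viable opaque cells should get their own tube.

5. Count recovered cells, which will be fewer than reported events. Recovery above 60% is an informal sign of a good preparation. Calculate events as 100,000 ÷ (recovery × intact fraction). At 60% recovery and just over half intact, that is about 300,000. Recheck for each mouse, because the intact fraction varies greatly.

Even the medium band contains many opaque cells, so record their share and check that your candidates stain intact cells. Use that band for all six mice if the pilot shows it to be clearly more intact, and otherwise use the whole bright population.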